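A T7 plasmid's job is to make protein in bacteria equipped with a special polymerase. Without that enzyme it should be idle, yet a high-copy version can exceed a scarce protein's natural level, possibly through the host's own polymerase. The general point is that nominally inactive machinery can produce plenty, especially where a little is easily noticed.

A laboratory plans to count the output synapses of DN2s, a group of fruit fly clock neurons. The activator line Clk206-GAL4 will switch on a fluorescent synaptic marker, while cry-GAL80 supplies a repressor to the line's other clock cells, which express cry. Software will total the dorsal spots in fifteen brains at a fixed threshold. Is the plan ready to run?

It too assumes silence from a design. The repressed neurons stand where the idle plasmid did, although the mechanisms differ, and whatever marker they make will inflate the DN2 total.

The plan needs changing, because GAL80 can fail in whole groups expressing its namesake gene, probably as protein levels vary. In this combination two such groups, s-LNvs and DN1as, remain labelled, and may well display the synaptic marker too.

Consider every cell type in the original line a contributor until it is seen to be unlabelled. Add a membrane marker, and identify cell bodies by position and the clock protein PER. Exclude the known s-LNv and DN1a branches, count only on separable DN2 fibres, and check those counts with an independent, narrower driver.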